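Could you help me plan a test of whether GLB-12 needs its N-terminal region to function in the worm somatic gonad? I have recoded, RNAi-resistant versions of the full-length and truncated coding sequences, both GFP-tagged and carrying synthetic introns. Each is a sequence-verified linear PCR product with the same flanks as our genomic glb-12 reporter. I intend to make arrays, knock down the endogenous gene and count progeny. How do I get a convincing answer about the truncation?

Failure to rescue will tell you about the truncation only if the transgene is expressed, and yours probably will not be in that tissue. Recoding removed the native introns, which the glb-12 flanks need for somatic gonad expression. Your synthetic ones do not fill that role. Fortunately, you need not reclone.

1. From genomic DNA, amplify and purify three short products: intron 1, introns 2 and 3 together, and intron 4.
2. Inject each rescue construct at 25 ng/µL with every fragment at 2–6 ng/µL and myo-2p::mCherry at 2.5 ng/µL. Both versions must get the same fragments.
3. Look for somatic gonad GFP in at least ten animals from several lines per construct. A red pharynx shows only that an array is present. The fragments' benefit has not been quantified, so image your genomic reporter and lines lacking fragments alongside.
4. Apply RNAi and count broods from expressing lines, with array-negative siblings as controls.

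Conclude that the region matters only if the full-length protein rescues and the truncated one fails despite comparable gonad expression.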